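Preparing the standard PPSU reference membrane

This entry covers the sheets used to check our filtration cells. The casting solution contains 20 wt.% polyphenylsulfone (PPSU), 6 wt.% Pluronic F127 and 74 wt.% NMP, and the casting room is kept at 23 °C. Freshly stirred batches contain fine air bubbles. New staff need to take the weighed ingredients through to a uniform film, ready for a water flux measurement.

At this PPSU concentration, solutions with 10–15 wt.% F127 are two-phase at room temperature and above, and need chilling to about −16 °C and an unheated return before casting. This recipe has 6 wt.%, comfortably below the room-temperature limit of about 10 wt.%, so the ordinary preparation applies.

1. Stir vigorously at 120 °C for about 5 hours to dissolve both polymers.
2. Rest the closed flask at 60 °C for about 12 hours, because trapped air would leave holes in the film.
3. Let it cool, sealed against moisture, to room temperature, where it is single-phase. Refrigeration is unnecessary and would gel it near 5 °C.
4. Check that it is clear and free of bubbles and particles, since these cause defects.
5. Spread it on clean glass at a fixed blade gap to keep the thickness reproducible.
6. Immerse it in water at 25 °C. Keep that temperature consistent, because warmer baths tend to reduce flux at this additive level.
7. Rinse the sheet thoroughly to remove NMP before testing.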